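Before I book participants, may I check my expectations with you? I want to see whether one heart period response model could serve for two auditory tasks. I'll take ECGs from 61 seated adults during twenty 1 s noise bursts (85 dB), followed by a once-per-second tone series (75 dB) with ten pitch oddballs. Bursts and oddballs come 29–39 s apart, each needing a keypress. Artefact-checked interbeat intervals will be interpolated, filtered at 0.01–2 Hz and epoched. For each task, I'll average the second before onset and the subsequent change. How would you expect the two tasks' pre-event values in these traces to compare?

A 0.01 Hz high-pass filter removes the mean heart period and attenuates drifts with cycles longer than about 100 seconds. What goes into your epochs is therefore fluctuation around zero, with the resting level of perhaps 800–900 ms taken out.

The noise task always comes first, so I wonder about lingering arousal, or people simply settling down, before the oddballs. Either could shift raw heart period by tens of milliseconds, but that would be a sustained or slowly changing level, which is just what the filter discards. To appear in your pre-event average, a difference would have to recur in step with the events. Gaps of 29–39 s allow the previous response to largely subside, and the jitter helps breathing fluctuations average out.

So I'd expect both tasks' pre-event values to be close to zero and very similar, probably within a few milliseconds in the group average. That agreement comes from the filtering and would not imply equal arousal. The informative comparison for your model is the change after onset.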